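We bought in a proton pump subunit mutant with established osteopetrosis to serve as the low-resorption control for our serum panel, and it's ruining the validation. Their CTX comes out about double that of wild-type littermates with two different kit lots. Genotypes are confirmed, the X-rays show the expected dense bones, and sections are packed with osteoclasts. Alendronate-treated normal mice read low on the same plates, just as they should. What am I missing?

Most likely the assay is right and this mutant is not a low-CTX control. The alendronate result shows that you can detect suppression, and two lots make a kit fault unlikely. Serum CTX reflects collagen breakdown across the whole animal, so it can be well above normal even when each osteoclast barely resorbs.

1. The likeliest cause is the osteoclast-rich phenotype itself. Many impaired cells on a greatly enlarged bone surface may release more fragments in total, especially if some pump activity remains. Measure TRAP5b as a rough index of osteoclast number and calculate CTX/TRAP5b. A low ratio supports weak cells, but a normal or high one doesn't exclude them, because defects that disturb vesicle trafficking can also reduce TRAP secretion. That may or may not apply to your mutant, so compare TRAP5b with your section counts.
2. Secondary hyperparathyroidism may be adding to it. Poor calcium release from bone, plus impaired gastric acidification in some a3 mutants, raises PTH and drives osteoclast numbers higher. Check calcium and PTH, and discuss calcium gluconate supplementation with your vet if the mice are hypocalcaemic.
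3. Feeding differences could exaggerate the gap. Mutants with poor teeth may be effectively fasted, which raises CTX. Provide soft food if needed and bleed all groups at the same hour under matched feeding conditions.

Start with a twofold dilution series of two or three mutant samples in the CTX assay. Parallel dilution supports the biological explanation, while nonparallel dilution suggests interference. Whatever the ratio shows, culture their osteoclasts on bone slices and measure resorbed area and medium CTX per cell to test the defect directly. If bone fills the marrow cavity, use spleen precursors for both mutants and littermates.

For the validation, make alendronate-treated mice your low control, with vehicle-treated mice as the comparator, and freeze single-use aliquots of pooled serum for every plate. Keep the mutant as an example of osteoclast-rich osteopetrosis. It also shows why every dense-bone line needs a direct resorption assay: screening for low CTX would miss lines like this, and adding TRAP5b may not catch them.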